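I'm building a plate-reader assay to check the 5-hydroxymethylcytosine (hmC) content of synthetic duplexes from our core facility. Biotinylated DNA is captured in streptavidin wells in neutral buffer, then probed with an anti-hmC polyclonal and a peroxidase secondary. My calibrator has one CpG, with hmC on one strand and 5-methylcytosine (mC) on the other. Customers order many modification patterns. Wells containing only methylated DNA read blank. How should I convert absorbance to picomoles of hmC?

A single conversion factor may not exist. Your DNA stays double-stranded in the well, where recognition can depend on the cytosine across the CpG. A polyclonal may detect hmC/mC and hmC/hmC yet barely detect hmC/C, even when concentrated. Against your calibrator, a perfectly good hmC/C order could look empty. Blank methylated wells offer no protection, since mC can promote binding without being a target itself.

1. Make one biotinylated sequence in five versions: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C.
2. Anneal with excess nonbiotinylated strand, so that captured single strands cannot supply the signal. Give single-stranded hmC its own positive-control wells.
3. Load equal amounts of DNA, titrate the antibody and subtract the C/C background.
4. Within the linear range, divide the hmC/C signal by the hmC/mC signal. Their hmC content is equal, so an unbiased reagent gives about one.

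If the ratio is far lower, calibrate each pattern separately, or assay the individual strands before annealing against single-stranded standards. This behaviour is documented only for one polyclonal in gel shifts, so measure it with your plates, lot and sequences.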